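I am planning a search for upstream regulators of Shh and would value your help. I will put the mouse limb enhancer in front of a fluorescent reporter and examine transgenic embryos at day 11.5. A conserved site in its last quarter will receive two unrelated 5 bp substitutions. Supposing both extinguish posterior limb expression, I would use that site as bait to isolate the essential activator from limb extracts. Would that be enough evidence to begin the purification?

A dark reporter tells you what an enhancer does with altered DNA in it, which can differ from what it does with that DNA gone. In this enhancer, different substitutions at one site can abolish expression, while removing roughly 300 terminal bases, site included, leaves appreciable signal in the right place. The stronger bet is that the damaged region disables the rest, with the runner-up being a true activator that counters an adjacent repressor, both of whose sites vanish on truncation. Your purification makes much more sense under the second account.

First, add two nested truncations extending past your site. Use two because going only 40 bp farther can weaken the signal. Run them with the intact enhancer and both spacing-preserving substitutions in your day 11.5 embryos. Keep to that system, since a comparable cut in the chicken enhancer leaves it essentially inactive in electroporated chick forelimbs, a difference that remains unexplained.

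Second, compare the patterns. Reduced expression from both kinds of mutant supports lost activation, bearing in mind that truncations remove additional sites. Harmless substitutions should send you looking for redundant or different sites.

Third, if the substitutions are dark and a truncation glows, invert about 50 to 80 bp around the site in both the normal and a substituted enhancer. Repeat with different boundaries. Restored fluorescence, with the normal inversion still active, shows that the silencing depends on arrangement. It fits either account, since flipping could also displace a repressor.

Fourth, before abandoning the activator, mutate the neighboring sites by themselves and in combination with a substitution. This matters most when inversion gives no rescue. Brighter or recovered expression suggests a repressor.

Finally, edit the native enhancer before describing the region as expendable. A truncated enhancer can drive a nearby reporter almost normally while Shh, a megabase away, loses most of its limb expression.

Add the truncations now, and hold the purification until they or the neighbor mutations support an activator.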